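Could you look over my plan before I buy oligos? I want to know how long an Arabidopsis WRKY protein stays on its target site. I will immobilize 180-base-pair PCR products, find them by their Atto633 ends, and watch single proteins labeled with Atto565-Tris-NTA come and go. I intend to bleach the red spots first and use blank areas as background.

Plan to cut the Atto633 off. It reportedly attracts your protein's label, which could add false dwells precisely at DNA positions. Blank areas miss this, and bleached remnants may still stick.

Order the labeled primer with a unique restriction site about six bases from its 5′ end, outside the footprint. Map gently, digest in the chamber, wash, correct drift, and exclude spots still fluorescing. Then add protein and score the saved positions.

Evidence is thin, so test cut against uncut control DNA with labeled protein and free label. Skip digestion if they agree.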